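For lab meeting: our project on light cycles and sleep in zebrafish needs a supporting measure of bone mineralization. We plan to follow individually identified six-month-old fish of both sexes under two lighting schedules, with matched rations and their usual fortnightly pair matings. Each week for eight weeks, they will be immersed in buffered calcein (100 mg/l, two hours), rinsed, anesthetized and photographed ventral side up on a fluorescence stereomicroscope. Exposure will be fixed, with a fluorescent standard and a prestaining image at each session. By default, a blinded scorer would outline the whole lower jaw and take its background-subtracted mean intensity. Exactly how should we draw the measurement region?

Outlining the whole jaw assumes that the same tissues fall inside it each week, that their new fluorescence comes from bone, and that the lighting schedule changes nothing else in the light path. Your standard and fixed exposure take care of instrument drift. Calcein persists in bone, but subtracting each session's prestaining image removes the earlier label, along with autofluorescence. Matings could alter female calcium balance, but both groups share that routine, so it gives no reason to redraw the region.

The weakest assumption concerns the skin. Adult male zebrafish carry keratinized breeding tubercles on the lower jaw as well as on the pectoral fins. As I recall, these form a row along each side and a patch on a small lateral flap. They depend on androgens and are shed and renewed, while photoperiod can influence reproductive hormones. If their cornified surface retains calcein, a schedule that enlarges them would brighten the jaw with no change in mineralization. Even if they only scatter light, they could dim the bone beneath.

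Dye retention by tubercles is a guess on my part, but your controls would not expose it. Freshly trapped dye is absent from the prestaining image, and a blinded scorer would include it faithfully. Avoiding that skin costs little, since you need only a reproducible sample of bone.

I would therefore replace the whole-jaw outline, which risks reporting a hormonal skin response as mineralization. Draw a narrow strip along the ventromedial shaft of each dentary, starting behind the symphysis, ending before the jaw joint, and excluding the lateral margins and soft tissue between the rami. Fix its position from anatomical landmarks, using brightfield views of your most tuberculate males to keep it clear of tubercles, and apply the same template to both sexes. Average the two sides and report the standardized poststaining minus prestaining intensity as weekly calcein uptake.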